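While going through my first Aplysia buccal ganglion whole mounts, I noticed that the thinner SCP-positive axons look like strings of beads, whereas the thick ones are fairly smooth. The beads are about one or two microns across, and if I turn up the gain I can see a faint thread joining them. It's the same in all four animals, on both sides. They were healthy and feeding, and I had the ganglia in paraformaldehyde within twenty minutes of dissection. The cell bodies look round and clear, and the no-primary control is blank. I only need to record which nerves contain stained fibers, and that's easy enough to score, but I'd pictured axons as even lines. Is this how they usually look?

Yes, that's how they usually look. The beads are varicosities, small swellings packed with peptide vesicles, and one or two microns is a typical size. The axon between them is very thin and holds little peptide, hence the faint thread. Thick axons generally look smoother. With prompt fixation, healthy cell bodies and the same pattern in every animal, there's no reason to change your preparation.

For scoring, count a row of beads following a continuous course as a stained fiber, and keep the settings consistent between nerves. Focus through the full depth before calling a nerve negative, since fine fibers slip in and out of the plane. It helps to note fibers confined to the sheath separately, as they may end locally.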